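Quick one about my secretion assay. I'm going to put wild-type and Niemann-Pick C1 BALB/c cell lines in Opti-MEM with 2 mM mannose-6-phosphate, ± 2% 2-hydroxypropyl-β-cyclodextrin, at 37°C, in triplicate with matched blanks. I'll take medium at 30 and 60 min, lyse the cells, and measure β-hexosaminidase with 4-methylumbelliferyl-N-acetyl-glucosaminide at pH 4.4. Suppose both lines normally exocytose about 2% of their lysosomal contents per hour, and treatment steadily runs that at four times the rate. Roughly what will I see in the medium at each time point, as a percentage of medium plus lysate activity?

A cell moved into warm Opti-MEM has glucose, salts and the calcium needed for lysosomal fusion, so an hour without serum should leave it able to secrete. Released hexosaminidase enters a medium in which it is reasonably stable for that long, and mannose-6-phosphate blocks its receptor-mediated recapture. Little new enzyme is made in an hour relative to the existing pool, so activity in the medium should follow cumulative release.

Meanwhile, 2% cyclodextrin, roughly 14 mM, starts drawing cholesterol from the plasma membrane within minutes. Could that rupture cells and mimic secretion? Matching the expected six-point excess at an hour would require about 6% of cells to spill all their lysosomal enzyme, or more if their lysosomes stayed intact. The hydroxypropyl form extracts cholesterol much less aggressively than the methyl form, and cultured cells generally tolerate this dose for an hour, so damage on that scale is unlikely. A brief spin removes detached cells, and lactate dehydrogenase in the same medium would reveal leakage.

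In the assay, the enzyme meets carried-over cyclodextrin, which can bind some substrate or methylumbelliferone. Blanks correct background but would miss a change in response. Dilution into assay and stop buffers, with ample substrate, should keep this modest beside a fourfold effect, and reading one lysate with and without cyclodextrin would show any correction needed.

For both lines, the medium should therefore hold about 1% of total activity at 30 minutes and 2% at 60 minutes without treatment, and about 4% and 8% with cyclodextrin. Depletion of the cellular pool only trims the treated values to 3.9% and 7.7%. These figures assume that activities are scaled to the full medium and lysate volumes, counting any aliquot removed at 30 minutes.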